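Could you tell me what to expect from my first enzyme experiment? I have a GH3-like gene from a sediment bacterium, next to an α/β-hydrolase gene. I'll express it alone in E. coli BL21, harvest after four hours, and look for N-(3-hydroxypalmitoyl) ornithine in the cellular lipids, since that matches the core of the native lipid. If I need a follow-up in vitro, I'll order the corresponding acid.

Two things in your plan are being taken on trust: that the host stocks the substrate, and that the finished molecule tells you what the substrate is. An enzyme that goes unsupplied looks just like a dead one, and a final structure records the work of a whole pathway, which needn't reveal what one step handles best in isolation.

So you may well see no peak, even with the right gene. An active GH3-like enzyme can give nothing detectable in E. coli, probably for want of free fatty acid. Your follow-up could then seem to confirm the failure. The one enzyme for which I know the answer responds very weakly to 3-hydroxypalmitate and strongly to myristate, palmitate and stearate. Yours may differ, but you can't tell from the lipid.

Begin with crude lysate, and order palmitate as well. Disperse each acid separately by drying 10 µL of a 200 mM stock with 100 µL of 0.1% Triton X-100 and sonicating in Tris for 20 minutes. Add extract, 5–10 mM ATP, 10 mM MgCl₂ and ornithine, in 200 µL at pH 8. After 30–60 minutes at 30°C, extract the lipids and compare with empty-vector lysate. In the palmitate reaction, search for [M−H]⁻ 369.312.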